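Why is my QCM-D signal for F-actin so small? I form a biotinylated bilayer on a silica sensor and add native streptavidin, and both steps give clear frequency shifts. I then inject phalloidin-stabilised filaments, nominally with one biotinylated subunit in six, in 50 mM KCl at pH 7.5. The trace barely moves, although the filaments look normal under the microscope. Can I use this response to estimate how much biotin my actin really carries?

That estimate would blame the labelling for filaments that probably never reached the surface. Native streptavidin has a pI near 5, so both it and actin are negative at pH 7.5. At 50 mM KCl they repel each other, and biotin's affinity cannot help until it gets to a pocket.

Equilibrate the coated sensor in 0.5–1 M KCl to screen the repulsion. Record a new baseline, since salt itself shifts frequency and dissipation. Introduce roughly 10–100 nM actin in that buffer, allow ten minutes, and repeat until the response levels off. Rinse at the same salt concentration before checking retention in your working buffer.

Test specificity on another sensor using unbiotinylated filaments, which should leave little signal. If you must stay at 50 mM, use neutravidin. Do not carry the high-salt recipe over to avidin, which is positive and needs low salt to attract actin.

These pairings come from largely qualitative microscopy, so compare low and high salt on your own sensors before questioning the actin batch.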